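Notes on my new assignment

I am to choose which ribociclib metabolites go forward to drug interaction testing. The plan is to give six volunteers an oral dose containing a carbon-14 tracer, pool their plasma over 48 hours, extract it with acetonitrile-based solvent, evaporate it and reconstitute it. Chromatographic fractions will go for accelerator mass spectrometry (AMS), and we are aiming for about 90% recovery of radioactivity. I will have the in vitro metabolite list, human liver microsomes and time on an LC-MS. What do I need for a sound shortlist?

Above all, I need untouched aliquots frozen before anyone pools the plasma. An unstable hydroxylated ribociclib metabolite can be entirely missing from the radioprofile while LC-MS detects it in fresh plasma. Reaching 90% recovery won't protect me, since that figure tracks only the label and a tenth can hide a whole metabolite. Nor will other peaks reassure me: its glucuronide and the N-hydroxylated metabolite stay prominent after this very workup.

My bet is that it gets lost during the long preparation, though I couldn't point to the step. I'd put less money on its surviving at a level that AMS-guided fraction selection overlooks.

Here is my order of work.

1. I will compare the radioprofile with the in vitro list and any earlier studies, and follow up every expected metabolite that is absent.

2. I will spike plasma with a microsomal incubate containing the metabolite and split it. One half gets a single cold protein precipitation without evaporation, and the other gets the full procedure, both in replicate.

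3. On the same LC-MS, I will measure the metabolite and the N-desmethyl product, each relative to parent. Less metabolite after the full procedure shows workup loss, and a matching rise in the product points to conversion.

4. As my first try at finding it in the volunteers, I will run freshly thawed study aliquots by LC-MS, using the short preparation if that preserves it.

N-hydroxymethyl compounds can shed formaldehyde, so I have a suspicion that the N-desmethyl peak could be inflated. But the metabolite might simply stay in the unrecovered material, and I won't adjust any abundance on a hunch.

If only the fresh aliquots show it, I will call it circulating but unquantified, since an amount requires a calibrated assay with stability controls. Until then, I will write "not detected in processed extracts" and keep the shortlist open.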